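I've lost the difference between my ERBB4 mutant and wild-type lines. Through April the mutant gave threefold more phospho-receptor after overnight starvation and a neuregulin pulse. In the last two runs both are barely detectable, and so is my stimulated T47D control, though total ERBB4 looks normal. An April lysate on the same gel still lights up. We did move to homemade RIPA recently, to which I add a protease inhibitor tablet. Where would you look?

I'd look at the lysis buffer, which sounds as though it lacks phosphatase inhibitors. Standard protease tablets contain none, and tyrosine phosphatases can strip the receptor in the lysate while leaving total ERBB4 intact. Your April lysate clears the antibody and blotting, and losing T47D too argues against a change in your lines.

Add 1 mM sodium orthovanadate, 10 mM sodium fluoride and 10 mM beta-glycerophosphate just before use, or use a phosphatase inhibitor tablet such as PhosSTOP. Vanadate matters most here. Activate the stock by adjusting to pH 10 and boiling until colourless, repeating until the pH holds, then freeze aliquots. Rinse cells in ice-cold PBS and lyse immediately on ice.

The other good suspect is dead neuregulin, particularly if it has been stored dilute or repeatedly thawed. Replace it with single-use aliquots containing 0.1% BSA.

One T47D experiment will separate the two. Give starved cells nothing, current neuregulin or fresh neuregulin (50 ng/ml for ten minutes), and lyse each in RIPA with or without phosphatase inhibitors. Rescue by inhibitors implicates the buffer, while a need for fresh ligand implicates the neuregulin. Lyse an extra stimulated well directly in hot SDS sample buffer, which is your fallback if RIPA still loses signal.

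The last two runs will need repeating, as adding inhibitors now won't restore the phosphate.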